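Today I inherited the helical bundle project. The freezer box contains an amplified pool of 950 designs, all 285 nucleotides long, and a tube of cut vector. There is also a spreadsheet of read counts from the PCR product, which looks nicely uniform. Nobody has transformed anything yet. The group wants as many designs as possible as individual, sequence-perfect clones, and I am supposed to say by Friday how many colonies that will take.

The natural first move is to draw imaginary colonies from the spreadsheet until most designs turn up. But that assumes the proportions survive ligation, transformation and plating, and equal insert length does not guarantee it. Cloning could leave a few designs everywhere and hundreds almost nowhere. On Friday I will label that simulation a best case and warn that we might get only half.

What I really need is the composition of the plates. I will aim for independent transformants far in excess of any affordable pick, estimate their number, and plate promptly so that I am not counting sister cells as diversity. Some plates go in the fridge for picking. I will scrape a representative set, with many more colonies than we would ever pick, and sequence the plasmids with minimal amplification.

How will I recognize trouble? I will thin both datasets to the same read count, then look for lost designs, weak correlation and a larger Gini coefficient. Screening for awkward sequences would not be enough, since a design can fare differently in different pools.

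I also need a few dozen individually sequenced clones. Those give me u, the proportion of pure, readable picks, and q, the proportion of those that are perfect, though they cannot establish coverage.

Then expected recovery at N picks is the mean of 1 − (1 − u·p·q)^N across all 950 designs, with p taken from the scrape and set to zero for anything unseen. I will read N off that curve. A design at one in a million stays out of reach whether I pick five thousand or fifteen thousand, so a low plateau means a fresh cloning or a smaller order of the missing designs.

We will pick in rounds, plot unique perfect designs against picks, and redo the forecast if we lag. We stop when finding another costs more than remaking it.

I should remember that "half" is only a thinly supported planning allowance. If our scrape looks even, I will believe it.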